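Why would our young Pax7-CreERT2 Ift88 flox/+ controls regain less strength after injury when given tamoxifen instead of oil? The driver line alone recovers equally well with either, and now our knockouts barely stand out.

Most likely, your controls have a partial loss of cilia. Tamoxifen deletes one Ift88 copy in their satellite cells, which can reduce both ciliation and regeneration, shrinking the apparent knockout effect. Your driver-only result also argues against tamoxifen or Cre toxicity. The size of the heterozygote deficit is uncertain, so confirm it in your mice and rule out the alternatives:

1. Compare cilia frequency and length in tamoxifen-treated driver-only, flox/+ and knockout mice. Stain uninjured myofibers for PAX7, detyrosinated tubulin (shaft) and FOP (base), scoring the percentage of satellite cells with a shaft in at least four mice per genotype. SAG-induced Gli1 adds a functional check. An intermediate defect would support a dosage effect.
2. The controls may be misgenotyped. Some assays miss a germline-deleted allele, and mislabeled flox/flox or flox/deleted mice would become full knockouts. Retype fresh ear DNA for wild-type, floxed and deleted alleles. This is the quickest check.
3. The driver comparison may not be matched. If age, background, dose or washout differed, tamoxifen could still be responsible, especially in growing mice. Repeat it in littermates with at least two weeks of washout.

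For the next cohort, use tamoxifen-treated Cre-positive Ift88 +/+ mice as the controls and analyze heterozygotes separately as a partial-loss group. Crossing flox/+ parents gives all three genotypes as littermates. Also confirm cilia loss in knockouts after regeneration, since cells that escape deletion can take over and narrow the gap further.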